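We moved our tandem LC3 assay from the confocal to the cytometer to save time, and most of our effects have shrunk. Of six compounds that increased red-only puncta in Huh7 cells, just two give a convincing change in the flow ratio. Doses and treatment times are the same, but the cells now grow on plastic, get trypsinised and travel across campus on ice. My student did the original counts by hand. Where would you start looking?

I'd start with the difference between the readouts. A few extra red-only puncta stand out by eye but barely change whole-cell fluorescence. Gate on moderate expressers, calculate per-cell ratios, and check your window with 250 nM Torin 1, with and without 100 nM bafilomycin. If it's narrow, try overnight treatment.

Check each colour in your existing files too, since in some lines mCherry degradation cancels GFP loss in the ratio. If both fall, score them separately, correcting each against identically treated cells expressing mCherry-GFP without LC3.

Next, have the original images recounted blind or automatically, since hand scoring can inflate effects. Score the red-only fraction as well as the number.

Then test handling and surface together. Treat cells on glass and plastic with vehicle, Torin and one lost hit, image both, and run them freshly harvested or after the usual journey. If the delay matters, harvest beside the cytometer. If the surface does, match coating and confluence.

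If the four survive blind counting but stay flat by flow, use automated imaging for them.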